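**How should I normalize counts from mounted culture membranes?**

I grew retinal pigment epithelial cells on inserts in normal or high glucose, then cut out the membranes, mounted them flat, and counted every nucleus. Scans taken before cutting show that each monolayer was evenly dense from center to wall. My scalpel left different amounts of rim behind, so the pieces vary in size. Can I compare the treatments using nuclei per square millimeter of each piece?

Yes, divide each count by the area of its own piece, and compare treatments with one value per independent culture. Uneven trimming biases density when the discarded part differs from the rest. That happens in retinal flat mounts, where losing the sparse edge inflates ganglion cell density and you need a region shared by all samples. Your scans show uniform monolayers, so cutting removed cells and area in the same proportion. Matching regions would gain you little. Just avoid comparing raw totals, which still depend on the size of the piece.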